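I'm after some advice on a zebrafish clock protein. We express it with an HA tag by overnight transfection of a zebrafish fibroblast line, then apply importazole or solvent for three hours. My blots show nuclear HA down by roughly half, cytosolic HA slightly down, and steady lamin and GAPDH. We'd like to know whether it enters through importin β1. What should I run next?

Importazole can shrink the whole pool of transfected protein, so both bands may fade despite blocked import, and nuclear loss alone may exaggerate the block.

Repeat both treatments at least three times, adding a non-nuclear HA construct with the same promoter to gauge that shrinkage. Normalise nuclear HA to lamin and cytosolic HA to GAPDH, then divide the nuclear drug/solvent ratio by the cytosolic one. Values consistently below one, from bands above background, indicate impaired import if the control lacks similar nuclear loss.

The decline isn't universal, so check in whole lysates whether both constructs fall, and fall alike.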